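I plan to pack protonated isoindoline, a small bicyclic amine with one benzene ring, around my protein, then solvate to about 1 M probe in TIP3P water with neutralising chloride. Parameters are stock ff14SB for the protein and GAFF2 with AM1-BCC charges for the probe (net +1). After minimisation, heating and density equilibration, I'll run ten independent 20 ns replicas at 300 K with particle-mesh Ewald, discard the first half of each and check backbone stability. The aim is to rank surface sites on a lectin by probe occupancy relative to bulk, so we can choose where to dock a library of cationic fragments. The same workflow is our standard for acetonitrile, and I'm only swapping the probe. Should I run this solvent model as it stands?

The workflow succeeds with acetonitrile because that probe is small, neutral and miscible with water. At 1 M it moves quickly, leaves the protein's electrostatics largely intact and provides a uniform bulk reference. Isoindolinium needs to do the same for its occupancies to carry the same meaning.

Slower diffusion alone is a small concern. Even at 0.5 nm² per ns, a free probe travels about 5 nm during the discarded 10 ns, enough to leave the initial packing. Gross protein distortion is covered by the backbone check, and chloride removes any net-charge problem with Ewald summation.

However, neutralising 1 M of cation takes about 1 M of chloride, so the cosolvent has become a concentrated salt. The nominal screening length is about 0.3 nm, against 0.8 nm at physiological ionic strength. Broad acidic patches should lose attraction relative to aromatic pockets, such as those lectins often use to bind sugars. Dividing by bulk density cannot undo an effect that differs between sites, and this balance matters directly for cationic fragments.

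It is also uncertain whether the probe stays dispersed. Its positive charge might seem to guarantee that, but the mean spacing is only about 1.2 nm and repulsion is heavily screened. The rigid aromatic rings can stack, while chloride can bridge the ammonium groups. Stock GAFF2 with AM1-BCC was not fitted to reproduce this concentrated salt, so excessive clustering is a credible risk, and packing the probes together before adding water would encourage it.

If clusters form, they will deplete the bulk and pile up on parts of the surface, so a high score could mark where an aggregate settled rather than where one fragment binds. The diffusion estimate would then no longer apply. The backbone could remain stable and all ten replicas could agree, leaving the planned checks blind to the problem.

I would therefore not run the model as it stands. Reduce the probe to about 0.15 M, dispersed throughout the solvent, accepting that fewer probes will need longer sampling. Before production, simulate that composition in a protein-free box for at least a replica's length, and proceed with the lectin only if the cluster sizes show small, short-lived associations rather than growing aggregates.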